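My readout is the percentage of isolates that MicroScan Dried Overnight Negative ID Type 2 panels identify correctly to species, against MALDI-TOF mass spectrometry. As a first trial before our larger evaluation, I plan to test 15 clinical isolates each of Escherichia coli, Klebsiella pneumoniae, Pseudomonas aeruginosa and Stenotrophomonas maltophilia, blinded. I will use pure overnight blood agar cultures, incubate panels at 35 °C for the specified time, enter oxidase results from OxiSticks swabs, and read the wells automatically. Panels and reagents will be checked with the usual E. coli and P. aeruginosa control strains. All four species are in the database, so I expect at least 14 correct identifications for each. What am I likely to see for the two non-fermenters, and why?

Your identification will come from matching a coded pattern of reactions to a database, so a species being listed helps only if your isolates produce the pattern expected of it. Pure, fresh cultures take care of mixed or aged inocula, blinding and automated reading limit reader bias, and MALDI-TOF is a sound reference for these two non-fermenters at the level the panel reports.

Could weak overnight reactions defeat them? Both leave many sugar wells negative, but the panel also includes substrate utilisation, enzyme and resistance tests, and both generally grow overnight at 35 °C. A slow or mucoid isolate could cost you an identification, though that gives little reason to expect a species-wide failure.

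The oxidase result is different, because you supply it and the software treats it as fact. P. aeruginosa is strongly positive, as the database expects. S. maltophilia is conventionally listed as negative, yet some isolates give positive reactions, and a weak or delayed colour on a swab can also be scored as positive. With relatively few other positive reactions to anchor the profile, that one entry could steer the match towards an oxidase-positive non-fermenter or a low-probability result, even with every well read correctly.

Your controls would not reveal this. E. coli is cleanly negative and P. aeruginosa strongly positive, so both can pass without showing how OxiSticks behave with a borderline organism. I cannot say how many of your isolates will react, but it takes only two failures to miss your target. If one in five were misidentified, your chance of reaching 14 of 15 would be only about 17%.

I therefore expect P. aeruginosa to be at or near your target, while S. maltophilia is at real risk of falling short, with errors concentrated among isolates entered as oxidase positive. Run the trial, reading the swabs strictly within the specified window and recording the time to colour. After unblinding, reinterpret any such discordant S. maltophilia profiles with oxidase entered as negative, keeping the original calls as your accuracy result. If the identifications are restored, the oxidase step is what needs fixing before the larger evaluation.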